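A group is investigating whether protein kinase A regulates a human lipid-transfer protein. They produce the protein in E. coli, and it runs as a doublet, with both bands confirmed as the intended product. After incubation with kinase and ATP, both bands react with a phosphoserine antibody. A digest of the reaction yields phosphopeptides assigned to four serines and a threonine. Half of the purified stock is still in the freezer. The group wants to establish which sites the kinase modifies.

Analyse the frozen, untreated stock by blot and mass spectrometry before assigning any site, and use that batch for every comparison.

**Question 1. Why examine a protein that has not yet met the kinase?**

It has already met the kinases of E. coli. A eukaryotic protein with no kinase domain can emerge from purification carrying phosphate on serine, threonine and tyrosine, and neither antibodies nor spectra reveal when it was attached. Search for all three modifications and inspect each band separately, since the faster one may be phosphorylated too. Another batch is a poor reference because handling, including the use of phosphatase inhibitors, may alter the background. The evidence is too limited to say how common this is. If the stock gives no signal, ordinary controls are enough.

**Question 2. Could the group simply strip the protein with phosphatase?**

They can try, but they must measure what remains. Lambda phosphatase may remove only part of the signal, and alkaline phosphatases may leave it unchanged. Loss of signal or detection of phosphopeptides indicates real phosphate, whereas resistance does not prove nonspecific binding. The phosphatase must also be removed or inhibited before the kinase goes in.

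**Question 3. What would justify assigning a site to protein kinase A?**

First demonstrate new incorporation, ideally with gamma-labelled radioactive ATP, which ignores phosphate already present. Run controls lacking substrate, lacking kinase and containing inactive kinase. With antibodies, calculate P/S for the complete reaction minus P/S for the no-kinase reaction, where P is the unsaturated phospho-signal and S is the substrate amount. Require a reproducible rise that depends on ATP and active enzyme.

Then map treated and untreated samples side by side. Keep sites that are new or increased, and check that mutating them reduces incorporation. Unobserved stretches remain unknown, and sites acquired in bacteria need not be used in human cells.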